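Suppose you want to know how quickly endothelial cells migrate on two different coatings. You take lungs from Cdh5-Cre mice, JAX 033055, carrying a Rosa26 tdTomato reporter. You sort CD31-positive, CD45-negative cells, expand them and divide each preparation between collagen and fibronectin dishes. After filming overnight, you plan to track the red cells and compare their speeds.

You can track them as planned. This driver causes confusion where sensory neurons or their axons are present, because it also recombines nearly all lumbar dorsal root and nodose neurons, probably during embryonic development. In an intact lung, a red strand might therefore be a nerve fiber. Your dishes, however, contain sorted, expanded endothelial cells with no nerve supply, and both coatings receive the same preparation. Divide each cell's path length by elapsed time, average within each dish and compare the coatings across independent preparations.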